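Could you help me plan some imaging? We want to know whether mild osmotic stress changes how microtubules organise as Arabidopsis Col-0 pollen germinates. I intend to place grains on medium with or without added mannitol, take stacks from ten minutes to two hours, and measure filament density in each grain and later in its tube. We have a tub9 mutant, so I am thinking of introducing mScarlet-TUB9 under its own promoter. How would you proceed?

Most people would begin just as you propose, with a pollen tubulin under its native promoter in its own mutant. That would give you half of your experiment. mScarlet-TUB9 shows filaments in tubes, but like other tagged tubulins it is largely diffuse in grains, so you could record almost no filament density in cells that have a network. Switching to LAT52-driven mCherry-EB1 would lose the tubes as well.

My plan would be as follows.

First, obtain or make Col-0 plants carrying LAT52::mCherry-MBD, the microtubule-binding domain of MAP4 with an N-terminal tag. Its pattern roughly agrees with antibody staining in both grains and tubes. Keep two or three lines, including a moderately fluorescent homozygote, as that kind is known to work.

Second, confirm the labelling on your unstressed medium, because experience with these markers is mixed across labs. View grains 10 to 30 minutes into hydration and tubes at 2 hours, alongside any reporter lines already in your collection. Give each a 15-minute treatment with either 1.5 μM oryzalin or DMSO alone. You want filaments that are lost only with oryzalin.

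Third, set your preferred line against wild type. Germination, tube growth rate, fertility and the anti-β-tubulin staining pattern should all be comparable.

Fourth, learn the normal sequence before adding mannitol. Expect diffuse signal in dry grains, then very weak signal around the vegetative nucleus and sperm cells, then a central cage before germination. Tubes have long bundles in the shank and short microtubules below the apex.

Finally, film both treatments with the same settings. Note when each grain swells, since mannitol may slow hydration, and measure density only after that point.

Unless something already on your shelf passes the second step at both stages, put the TUB9 cloning aside and do the mannitol series with mCherry-MBD.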